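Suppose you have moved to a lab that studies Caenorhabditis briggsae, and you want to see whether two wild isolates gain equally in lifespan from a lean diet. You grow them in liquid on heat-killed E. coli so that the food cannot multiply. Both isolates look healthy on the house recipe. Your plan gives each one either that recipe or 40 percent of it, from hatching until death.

Now, what do those healthy worms tell you? They tell you that the recipe meets their minimum. They cannot tell you how much is to spare. In C. elegans, live food may tolerate roughly thirtyfold dilution, yet merely halving heated food can stop larvae in dauer. Heat probably ruins something they need for growth.

So your lean flasks might produce very few adults. Could you just score those? You would be comparing unusual escapers with a whole population, and calling the difference an effect of diet.

Here is what you do. Grow both isolates on the house recipe until you see young adults. Wash them, and only then assign full or 40 percent food.

I should say that the twofold figure is thinly supported, and your species may differ. If you really need lifelong restriction, find out first. Put larvae of each isolate on several rations of your actual batch, including 40 percent, and follow maturation daily for a week. Accept a ration only when almost every larva of both isolates grows up.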